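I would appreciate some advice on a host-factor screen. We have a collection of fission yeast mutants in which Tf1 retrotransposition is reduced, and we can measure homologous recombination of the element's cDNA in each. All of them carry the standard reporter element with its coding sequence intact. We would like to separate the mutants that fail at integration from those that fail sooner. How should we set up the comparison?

Most people would first reach for an integrase frameshift and accept any mutant that matches it. That sets the bar about a third too low, because integrase protein supports recombination even without catalysis, and a host blocked only at integration keeps that support.

Use several active-site substitutions instead, verifying that integration is abolished and protein is preserved. Measure recombinants per viable cell alongside your mutants, normalize to wild type, and draw the line just below the substitutions' average, which should be around two-thirds. Mutants down at the frameshift level cannot be called integration-specific.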